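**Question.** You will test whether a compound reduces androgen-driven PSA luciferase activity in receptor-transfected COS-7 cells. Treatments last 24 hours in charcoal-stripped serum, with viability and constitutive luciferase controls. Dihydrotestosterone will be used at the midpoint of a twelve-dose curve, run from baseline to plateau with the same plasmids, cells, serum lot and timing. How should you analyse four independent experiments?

**Model answer.** Serum androgens are the obvious worry, but stripping largely removes them.

Relying on one hormone concentration also invites scrutiny, because a dose borrowed from a sensitive responder can leave another at background. PSA can be nearly silent at 1 nM, where tandem-element reporters work well, and strong at 10 nM. A dose inferred from receptor affinity could therefore leave nothing to inhibit. Laboratories' results differ, so the responsive range should be checked locally.

Here nothing is borrowed. The matched curve supplies that check, and its midpoint necessarily lies within the response.

Analyse as usual. Subtract the hormone-free baseline, calculate percentage inhibition relative to hormone alone within each experiment, and report the mean and confidence interval across all four.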